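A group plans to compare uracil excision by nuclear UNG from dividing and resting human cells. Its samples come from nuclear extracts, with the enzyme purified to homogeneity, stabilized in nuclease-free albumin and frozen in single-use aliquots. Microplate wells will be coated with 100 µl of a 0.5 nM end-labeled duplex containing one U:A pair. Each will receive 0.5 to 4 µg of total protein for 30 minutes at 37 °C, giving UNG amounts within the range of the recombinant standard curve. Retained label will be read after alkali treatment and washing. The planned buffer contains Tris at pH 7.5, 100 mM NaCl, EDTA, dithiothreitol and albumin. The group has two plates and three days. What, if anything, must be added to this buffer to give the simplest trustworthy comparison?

My first thought is that nothing is missing, since UNG needs no metal or other cofactor and works in Tris with EDTA at this pH and salt concentration. But I want to see whether anything could make label loss misrepresent excision.

Each well receives at most 100 µl × 0.5 nM = 50 fmol of duplex, which is little DNA beside micrograms of protein. In a crude nuclear extract, DNA-binding proteins could cover that substrate, perhaps differently in dividing and resting cells, and I would want competitor DNA. Here, though, the enzyme has been purified to homogeneity. The accompanying protein is albumin, so competitor would have nothing to draw away except UNG itself.

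Could label leave without uracil excision? Purification removes cellular nucleases, the stabilizing albumin is nuclease-free, and EDTA suppresses magnesium-dependent traces. It also removes SMUG1 and other glycosylases, so I don't need inhibitors to assign the signal to UNG.

Could uracil be excised while the label stays behind? UNG leaves an abasic site in an intact strand, but the alkali cleaves that site and separates the strands, letting the labeled fragment wash away. Neither AP endonuclease nor magnesium is needed. Nor is RPA or PCNA required for excision from a simple U:A duplex.

Could dilute enzyme be lost before it acts? Albumin limits adsorption to plastic, dithiothreitol limits oxidation, and single-use aliquots avoid repeated thawing. Too much enzyme could exhaust the substrate and hide a difference, but the UNG amounts fall within the standard curve.

That leaves the meaning of the comparison. Total protein includes added albumin, so it is the wrong denominator, and the result describes the purified enzymes rather than each cell type's total repair capacity.

I would add nothing and run the planned buffer, expressing activity per amount of UNG. I am confident that retained label will fall with increasing enzyme and give a fair comparison within the two plates available.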